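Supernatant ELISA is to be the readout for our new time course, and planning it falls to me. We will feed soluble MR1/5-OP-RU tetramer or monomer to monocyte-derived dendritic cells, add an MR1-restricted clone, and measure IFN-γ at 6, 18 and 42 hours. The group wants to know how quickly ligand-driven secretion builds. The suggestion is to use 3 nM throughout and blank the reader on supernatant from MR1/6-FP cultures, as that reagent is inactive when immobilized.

Blanking on those cultures would erase something I need to see. Immobilized MR1/6-FP only tells me about direct recognition. Supplied to dendritic cells at high concentration, the tetramer can make a clone secrete IFN-γ, which an ELISA will pick up as well. Since this is documented for just one clone, I need a pilot to locate any upturn in ours.

First, I will prepare matched 5-OP-RU and 6-FP series from 0.003 pM to 3 nM, with dendritic cells and T cells throughout.

Second, I will blank on assay diluent and use reagent-free cocultures as biological background at each harvest. Every 6-FP dose gets compared with that background and drawn on its own curve. This matters most, because it tells me which doses I can interpret.

Third, I will pick a dose with measurable, submaximal 5-OP-RU secretion and no 6-FP signal above background at any harvest. I expect it to be nearer 1 pM than 3 nM.

Fourth, I will fit IFN-γ = bottom + (top − bottom)/(1 + (EC50/dose)^h), h being the slope, and compare EC50 values with an extra sum-of-squares F-test. A control that is still climbing gets an onset dose instead of an EC50.

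Fifth, any climb sends me to plate-bound reagent, cultures without dendritic cells, and anti-MR1 alongside isotype. Blocking moves the agonist curve about thirtyfold, so I will test several doses to avoid missing it on the plateau.

Sixth, I will multiply tetramer molarity by four, assuming every site is filled, before comparing it with monomer.

Seventh, to confirm that 5-OP-RU is handed to cellular MR1, I will look for loss of response with MR1-knockout presenting cells, rescue by wild-type MR1, and no rescue by a mutant unable to present it. That would still leave any 6-FP response unexplained, so I would not label 6-FP an agonist.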